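A bright band near 66 kDa can appear on gels when serum-grown cells are labelled with certain fluorescent protease probes. It is albumin, and it appears even when the probe's reactive group is missing. Counting it inflates protease activity.

In older marrow cultures, mast cells take up lineage antibodies regardless of their target, and get counted as other blood cells. Omitting the antibodies hides the problem, while irrelevant ones reveal it. Both cases call for a control that retains the material without its specific function.

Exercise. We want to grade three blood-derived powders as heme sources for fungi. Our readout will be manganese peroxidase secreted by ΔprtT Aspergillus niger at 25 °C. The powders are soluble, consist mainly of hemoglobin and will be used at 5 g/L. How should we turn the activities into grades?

Solution. Each powder offers a specific function within a mass of other material, and that material can produce a signal too. Heme is the counterpart of the reactive group or binding site, and protein is the rest of the reagent. Gains over plain medium could therefore award high grades for heme that is never used.

No disabled twin is at hand, so the substitute matters. Heme-free soy or milk can equal hemoglobin even in this host, and hemin may add nothing. Albumin falls far short and would flatter every powder.

Because findings vary among laboratories, first run 5 g/L soy, 7.5 g/L skim milk and soy plus fresh hemin beside the powders. If protein matches them and hemin adds nothing, choose another assay for grading heme.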